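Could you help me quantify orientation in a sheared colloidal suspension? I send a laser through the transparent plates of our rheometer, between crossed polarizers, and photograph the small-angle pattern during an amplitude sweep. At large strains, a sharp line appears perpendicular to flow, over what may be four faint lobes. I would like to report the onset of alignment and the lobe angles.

First, photograph the empty fixture at several rotations of the lower plate, and preferably the upper, keeping your beam position, polarizers, exposure, and gain. Glass and optics can draw that same line through crossed polarizers, and a lone blank may land on a clear patch. An onset at large strain settles nothing, since plate excursion and sample birefringence change with strain too.

If any blank shows the line, clean the optics or find a clear position, then repeat the sweep. Mask leftover artifacts with sectors sized from the blanks, identical at every strain, and count those pixels as missing.

Next, plot intensity against azimuth in a fixed scattering-vector band outside the beam stop. Quote lobe angles only if all four peaks are reproducible, lie in pairs about 180° apart, and withstand small changes in mask width. Otherwise, call them unresolved.

How often fixtures do this is unknown, and your line may be real. Keep it if no blank shows it, it survives cleaning and reloading, and it tracks deformation reproducibly.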